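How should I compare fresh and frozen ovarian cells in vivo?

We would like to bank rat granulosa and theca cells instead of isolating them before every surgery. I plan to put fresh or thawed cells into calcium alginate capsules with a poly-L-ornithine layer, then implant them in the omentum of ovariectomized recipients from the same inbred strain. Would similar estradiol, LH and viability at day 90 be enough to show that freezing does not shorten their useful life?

No, because both groups could be declining for a reason unrelated to freezing. In some implants of exactly this type, plasma estradiol starts falling around day 40–60 and continues down through day 90. It stays above untreated levels, LH stays low, progesterone is unchanged, and the capsules come out intact with mostly living cells. Your endpoint could make two fading grafts look like two durable ones.

That fall depends on the crosslinking ion, as the same design holds steady when gelled with strontium. Experience is mixed across labs, however, and some calcium formulations maintain output, so find out what yours does.

Above all, get a time course. Split each cell pool into fresh and frozen portions, load equal numbers of viable cells, and measure estradiol and progesterone weekly until day 90. Include recipients of empty capsules and rats that keep their ovaries. When you recover the implants, look for mineral alongside your viability stain.

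Then read the curves over several weeks:

- If both hold apart from normal scatter, leave the gel alone and compare their levels.
- If fresh cells hold and thawed cells decline, freezing is implicated, although it could be interacting with the gel.
- If estradiol alone declines in both, suspect the gel first, even when the capsules look free of mineral. Repeat with fresh and thawed cells in each of two gels, one made with calcium chloride and one with strontium chloride. Use 1.5% (w/v) alginate and identical coatings, and determine the strontium concentration and gelling time beforehand.
- If progesterone moves too, or neither ion sustains estradiol, look into cell death, oxygen shortage and luteinization.

Base your banking decision on calcium capsules if the fresh cells stay steady in them. If it takes strontium to achieve that, judge freezing in the strontium capsules.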